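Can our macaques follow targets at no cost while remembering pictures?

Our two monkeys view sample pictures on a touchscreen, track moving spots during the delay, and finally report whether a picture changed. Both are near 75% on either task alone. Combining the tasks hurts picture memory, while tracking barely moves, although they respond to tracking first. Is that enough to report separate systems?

Not yet. Putting tracking inside the memory delay lets an animal favour it and shift the whole loss onto the pictures, even with matched difficulty.

Cue targets and show pictures simultaneously, run the motion with the pictures hidden, and then display both probes together. Only afterwards give a trained signal specifying the single, randomly chosen response. Compare each task with its solo baseline on identical displays. If both decline, they compete at some stage, perhaps encoding. This advice rests on limited human evidence, so examine each monkey separately.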